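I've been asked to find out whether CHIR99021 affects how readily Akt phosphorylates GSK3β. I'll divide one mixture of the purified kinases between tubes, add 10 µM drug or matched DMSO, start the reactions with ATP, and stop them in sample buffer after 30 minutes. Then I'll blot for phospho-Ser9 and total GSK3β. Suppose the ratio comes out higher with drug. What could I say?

Solvent could affect either enzyme, but DMSO is matched, so I can drop that worry.

What catches my eye is a denominator that is also the drug's target. A shrinking divisor manufactures increases, as when drinking dilutes urine and a constant background signal, divided by the urine's overall concentration, seems to climb. In cells, CHIR99021 can reduce total GSK3β, so the total needn't match vehicle and the ratio can rise without more phosphoprotein.

But changing a protein's abundance takes machinery for making or destroying it, and my tubes have neither. Each starts and ends with the same GSK3β. I'll use phospho/total in the ordinary way, with bands in the linear range. A reproducible rise would mean that more GSK3β became phosphorylated on Ser9 in the drug's presence.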